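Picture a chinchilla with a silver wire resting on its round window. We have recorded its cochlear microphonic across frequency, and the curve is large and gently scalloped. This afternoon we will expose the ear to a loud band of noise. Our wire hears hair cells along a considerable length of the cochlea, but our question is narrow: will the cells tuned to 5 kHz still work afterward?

Saturate those cells with a 5-kHz suppressor, and probe near 2.4 kHz. At the probe frequency, subtract the two-tone response from the probe-alone response, keeping amplitude and phase. What remains is about 8 dB down, and it belongs to the suppressor's place.

Why not put both tones near five? Because phase turns quickly at the probe's peak, you would isolate cells that mostly cancel one another. Around 4 kHz, that leaves something about 18 dB down. And don't let the scallops encourage you. A component that faint is enough to make them.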